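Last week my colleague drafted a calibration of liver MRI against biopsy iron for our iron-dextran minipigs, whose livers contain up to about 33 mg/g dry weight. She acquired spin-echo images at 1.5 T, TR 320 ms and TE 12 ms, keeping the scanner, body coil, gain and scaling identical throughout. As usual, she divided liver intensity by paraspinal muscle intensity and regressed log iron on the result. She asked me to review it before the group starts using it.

The division deserves another look. With identical settings, it probably removes little instrumental variation while adding whatever varies in the muscle. Her short TR and iron range are where that trade is least favourable; a small gain is expected only around TR 1200 ms. I recommend refitting as ln(iron) = a + b × mean liver intensity. This preference has only modest evidence behind it, so she should compare the residuals of both fits. Unless the ratio's are tighter, we should use liver alone for as long as the setup remains stable.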